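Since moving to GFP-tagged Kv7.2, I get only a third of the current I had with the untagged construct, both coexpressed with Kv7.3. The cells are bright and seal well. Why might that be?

My best bet is that the tag is interfering, especially if it's on the C terminus, which handles calmodulin binding and subunit assembly. Brightness only tells you that GFP is being made. I'd consider these causes in order:

1. The fusion impairs assembly or trafficking. Move GFP to the other end or add a flexible linker of 10 to 15 residues. Surface biotinylation is more informative than imaging, since even normal Kv7.2 is largely intracellular.

2. The subunit ratio has changed. A different backbone or larger plasmid can alter expression, and bright cells may have little Kv7.3. Match molar amounts, try ratios of 1:2 and 2:1, and patch moderately fluorescent cells.

3. Gating has changed through the tag or a cloning mutation. Sequence the plasmid and compare tail current activation curves. A right shift would reduce current at your usual test voltage.

The quickest comparison is to transfect tagged and untagged versions on the same day, adding free GFP to the untagged group, and measure current density and TEA block. Kv7.2 homomers are half blocked well below 1 mM, heteromers at several millimolar, and Kv7.3 is largely resistant, so altered sensitivity suggests altered composition.

If you only need to identify transfected cells, use untagged Kv7.2 with separate GFP or an IRES vector.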